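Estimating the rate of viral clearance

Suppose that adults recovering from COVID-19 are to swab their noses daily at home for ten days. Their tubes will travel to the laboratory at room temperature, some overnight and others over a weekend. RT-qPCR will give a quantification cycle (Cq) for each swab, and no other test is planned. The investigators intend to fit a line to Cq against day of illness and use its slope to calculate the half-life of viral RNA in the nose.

RNA destroyed in transit looks like clearance: at ideal efficiency, fold loss equals 2^ΔCq, so one extra cycle mimics one half-life. Protease added on receipt comes too late to prevent this. Instead, issue tubes prefilled with proteinase K at 0.4 mg/mL in 1 mL of nuclease-free water. They keep about two weeks unrefrigerated and should hold RNA steady for three days after swabbing. Heat them sealed for 30 minutes each at 37°C and 75°C, then extract, assuming infectivity until inactivation is validated. Because stability evidence is sparse, compare promptly processed and delayed paired swabs before trusting any slope.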